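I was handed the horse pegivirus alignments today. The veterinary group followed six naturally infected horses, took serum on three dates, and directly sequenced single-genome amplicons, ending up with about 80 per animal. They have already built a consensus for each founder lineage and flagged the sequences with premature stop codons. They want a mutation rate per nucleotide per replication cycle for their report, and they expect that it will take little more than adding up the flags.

Adding up flags would work if every stop ended its lineage immediately. I cannot assume that, because a defective genome may keep replicating when an intact one shares its cell. I have no direct evidence of such rescue in this virus, but I can look for stops that persist between dates or travel with the same linked mutations. What I need is the number of times a stop arose.

I will check for editing first, since it could make matching stops independent. The APOBEC3 signature is an excess of guanine-to-adenine changes at tryptophan codons in the enzymes' preferred contexts. If it appears, those target sites get a separate rate, and I will merge their repeats only where descent is supported.

For everything else, I need a table of horse, lineage, date, position and substitution for each stop that is one base change from its consensus. Then comes the step that matters most. I will pool all three dates within each horse and count each set of matching stops once. Working date by date would recount the persistent ones. Matches in different horses, or clearly in different founder lineages, remain separate. The total is N.

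My denominator, T, is the number of possible stop-creating substitutions at the retained sites, summed over every scored genome. Identical genomes stay in, since each could have shown a new mutation. Assuming equally likely substitutions, μ = 3N/T, and I will give an exact Poisson interval.

Could merging erase real events? The expected number of chance pairs per horse is R × n(n−1)/2 × (μ/3)², for n genomes with R opportunities each. With n = 80 and provisional values of R = 450 and μ = 0.00003, that is about 0.00014. This is negligible, although I must repeat the check with the real values, and it does not cover hotspots.

The report should list the repeats and include the unmerged rate. A stop shared by many horses would make me suspect a hotspot or artifact. I will also warn that inherited lone stops and reverse transcription errors probably leave the estimate high, and I will compare it with a diversification model if the samples are early enough.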